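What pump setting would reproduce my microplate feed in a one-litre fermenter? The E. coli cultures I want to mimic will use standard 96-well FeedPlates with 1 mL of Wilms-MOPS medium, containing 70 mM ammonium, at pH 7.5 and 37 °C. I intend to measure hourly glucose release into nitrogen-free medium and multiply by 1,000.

You would be scaling a rate about twice too high. In cell-free Wilms-MOPS under your conditions, ammonium above roughly 20 mM halves these plates' measurable glucose delivery. Incubate your complete medium without cells, assay three fresh wells per time point, and correct for evaporation. Fit mass = rate × time + burst, staying below 13 mg per well. “High release ++” plates barely respond to ammonium in this medium and need their own rate and burst. Although actual uptake could differ, start the pump at 1,000 times your fitted rate.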